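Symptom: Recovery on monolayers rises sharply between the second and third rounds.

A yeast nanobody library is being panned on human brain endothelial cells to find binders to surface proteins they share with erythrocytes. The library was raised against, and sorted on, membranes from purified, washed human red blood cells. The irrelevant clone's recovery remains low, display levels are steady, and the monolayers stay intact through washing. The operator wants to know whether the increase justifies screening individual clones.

Likely cause: The selection is enriching cell-surface binders as intended.

What to consider: A similar rise can be deceptive when the immunogen or sorting antigen comes from solid tissue, such as isolated microvessels. Those membranes can carry extracellular matrix, and the clones they enrich then attach to matrix deposited by cultured cells. An irrelevant clone does not expose this. In that situation, each round needs subtraction on decellularized target-cell matrix, with cell and matrix recoveries compared.

Here, both immunization and sorting used membranes from washed red cells. These cells have no basement membrane and deposit no matrix, so the preparation gave the library no such bias. Recovery above the irrelevant clone has its ordinary meaning, and a week spent preparing matrix plates is unnecessary.

Action: Plate the third-round output, pick colonies, and sequence them to remove duplicates. Retest each unique clone on monolayers beside the irrelevant control. Produce the positives as soluble nanobodies, and confirm binding on live endothelial cells, red cells, and brain sections.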